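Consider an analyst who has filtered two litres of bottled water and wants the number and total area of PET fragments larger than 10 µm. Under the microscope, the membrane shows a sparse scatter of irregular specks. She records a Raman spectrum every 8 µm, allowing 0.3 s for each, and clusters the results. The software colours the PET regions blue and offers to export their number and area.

The telling detail is the 0.3 s exposure. It may suffice in the thick middle of a fragment, but the signal fades towards the margin, where spectra go unassigned. Large fragments shrink or break into patches, and faint ones disappear. These errors should not be expected to cancel. The count may be roughly twofold low and the area threefold low, although neither figure is a correction factor.

The remedy is to measure geometry with the camera and reserve spectroscopy for identification, which can also be quicker.

First, clamp the membrane flat and photograph it in darkfield, with the smallest target covering more than about 50 pixels. Smooth the image gently and compare each pixel with its Gaussian-weighted local mean minus a constant. Make separate passes for large and small objects, initially with windows of 49 and 9 pixels. One global cutoff can overlook many fragments.

Next, validate the outlines on several images marked by hand. Choose the windows, constants and size boundary that minimise the mean relative error in count, total area and summed Feret (caliper) diameters. Examine spurious and missed objects separately, remembering that experts also disagree.

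Then acquire about 20 s of signal from each centre and compare it with a library. For bent or hollow shapes, move the point well into the material. Sample several spots on some fragments to establish that one is representative. Count those confirmed as PET and sum their optical areas. If only a random n of N objects can be measured, scale both totals by N/n.

Touching fragments merge in photographs, so deposits must be sparse. Low-contrast or composite particles may still call for careful mapping.

Because laboratories have had mixed results, test the loss locally. Superimpose map and photograph, reunite split patches, remeasure unassigned specks for longer, and divide the mapped area by the confirmed optical area.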